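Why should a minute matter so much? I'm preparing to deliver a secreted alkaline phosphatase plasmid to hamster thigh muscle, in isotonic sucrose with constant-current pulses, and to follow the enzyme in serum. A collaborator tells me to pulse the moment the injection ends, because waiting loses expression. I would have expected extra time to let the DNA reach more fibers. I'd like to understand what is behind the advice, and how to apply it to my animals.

In mouse gastrocnemius given luciferase DNA, two things happen. The fall in conductance produced by sucrose reverses within five minutes, and a one-minute wait before constant-current pulsing roughly halves expression. Whatever is gained by spreading does not make up for the loss.

The first probably causes the second. Your stimulator supplies only the voltage needed to drive its set current, V = I/G. As conductance G climbs back, that voltage falls, and with fixed electrodes the field falls too. DNA may also disperse or degrade during the wait, so the share due to each is unsettled. Immediate pulsing works whichever is responsible.

Hamster thigh lies outside the system in which this is established, but I would assume it behaves similarly, since being prompt costs you nothing. Connect and program the stimulator before the needle enters the muscle. Inject, center the electrodes in the bolus, and trigger without a pause. Note the voltage so that you can calculate conductance, and use that same immediate timing for every hamster.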